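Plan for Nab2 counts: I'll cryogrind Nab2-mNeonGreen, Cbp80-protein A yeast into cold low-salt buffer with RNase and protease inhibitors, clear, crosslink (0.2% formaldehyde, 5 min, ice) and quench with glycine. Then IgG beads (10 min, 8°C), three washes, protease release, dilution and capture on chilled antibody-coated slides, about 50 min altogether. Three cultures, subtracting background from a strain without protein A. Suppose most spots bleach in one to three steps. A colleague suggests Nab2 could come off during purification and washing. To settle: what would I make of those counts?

I'll follow a Nab2 molecule from the cell. It is frozen on its RNA, then thawed into cold, low-salt buffer that favours binding, with inhibitors protecting both partners. Its best chance to leave is during the short clearing step. Crosslinking then comes before the beads, washes and dilution, which are the steps my colleague worries about. Mild formaldehyde won't tether every molecule, but the rest remain under gentle conditions, and the crosslinks barely reverse in 50 cold minutes. To turn six copies into two, I would have to lose two thirds despite all this. Modest loss seems much likelier.

On the slide, my molecule counts only if its mNeonGreen has matured and hasn't already bleached. That probably hides a minority of copies, and particles with no fluorescent copy vanish from the tally. Again, I expect a modest downward shift.

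I would take the counts as showing that Nab2-positive, Cbp80-bound particles typically carry a few Nab2 molecules, with one to three detected and the true number somewhat higher in some. Dissociation during washing is unlikely to change that reading, so I would proceed as planned. Comparing three washes with six would give my colleague a direct check.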